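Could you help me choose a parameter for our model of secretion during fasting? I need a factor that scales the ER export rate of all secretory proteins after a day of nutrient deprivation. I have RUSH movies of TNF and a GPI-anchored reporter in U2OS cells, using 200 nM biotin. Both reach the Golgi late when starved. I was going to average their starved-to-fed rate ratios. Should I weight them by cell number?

No weighting will make those ratios a general export factor. Both include biotin uptake and unhooking, so any effect of starvation on release would spread to every protein in your model. RUSH can stay delayed after long starvation while other assays look normal.

Collect two independent readouts in fed, 2-hour and 24-hour cells. First, release a self-aggregating FKBP cargo with 50 µM SLF ligand in the cells' own medium. Normalize its Golgi signal between baseline and peak, and fit 1 − exp(−kt) to obtain k. Second, tag native ERGIC-53 with SNAP and measure how quickly new peripheral puncta brighten. That needs no trigger, although recycling makes it a proxy.

Keep the ratios separate. Use a global slowing factor only if both agree with RUSH. If they slow early and recover, let the factor return to one. Recovery is not established for every cell type, so use your own time course.

You could also raise biotin until the kinetics stop changing in each condition. That check is untested, but sensible at your low dose.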